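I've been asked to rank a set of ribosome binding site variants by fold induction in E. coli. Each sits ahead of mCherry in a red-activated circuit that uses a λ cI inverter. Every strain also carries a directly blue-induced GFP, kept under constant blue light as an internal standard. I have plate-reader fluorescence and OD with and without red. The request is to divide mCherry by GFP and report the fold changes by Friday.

That division only works if GFP ignores red. My first worry would be mCherry taking ribosomes, but the uninduced cells are busy too: they are making cI. It can lower a reporter that has no designed cI site. If red relieves that suppression, my denominator rises and I understate induction.

I'll start by listing the regulators in each condition. No red means high cI and possibly low GFP, while red means low cI. I'll also check the maps for a second cI inverter, since a shared pool would make both outputs need both lights.

Then I need both reporters over a grid of the two intensities, including darkness. If the LEDs pulse, I'll multiply peak intensity by the on fraction. I want several dim red points, as bacteriophytochromes can reach half response at 1–2 µW/cm². Strong blue could also trigger the red circuit and spoil my uninduced reading.

For each variant, I'll take background-subtracted GFP per OD at fixed blue and calculate R = GFP with red / GFP without red. Above one suggests suppression tied to cI, and below one suggests burden. Near one might be independence or cancellation. The normalized fold change equals the per-OD fold change divided by R, so differences in R could reorder my ranking.

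The key control is the same sensor without the inverter. If GFP then stays flat across red doses, the inverter is implicated. I can't call it an equal-load comparison, because the response flips and top output can drop around sevenfold.

Given time, I'd keep the inverter and delete mCherry, expecting suppression to stay and reporter burden to go. A cI that can't bind DNA would show whether binding is needed. Both ideas are unproven.

This effect has little evidence beyond one strain, and my strongest variants might be dominated by burden. Unless GFP proves steady, I'll report mCherry fold changes per OD, with R alongside.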